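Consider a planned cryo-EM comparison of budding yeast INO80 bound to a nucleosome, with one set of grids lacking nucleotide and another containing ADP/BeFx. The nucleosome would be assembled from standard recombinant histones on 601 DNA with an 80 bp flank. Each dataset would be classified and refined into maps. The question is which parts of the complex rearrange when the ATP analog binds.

Each map averages particles, so two maps differ only if nucleotide changes the conformations those particles adopt. That response depends on the substrate. On yeast nucleosomes, ADP/BeFx closes the ATPase lobes and leaves most particles without Arp8 module density, while on standard Xenopus nucleosomes the structure looks unchanged. It follows that the substrate needs yeast H2A, H2B and H3, though H4 can remain Xenopus. Discarding particles that lack Arp8 density would also erase part of the difference. Therefore, prepare both sets of grids with these yeast nucleosomes, and report for each the fraction of good particles lacking that density.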